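Collagenase chops collagen IV into pieces that routine mass spectrometry searches overlook. Even so, this protein ranks among the strongest signals from digested basement membranes, probably because its end domains resist the enzyme and are readily detected.

Spiders kept for years in 95% ethanol at room temperature can likewise supply thousands of coding sequences. Dehydration probably slows RNA decay, and overlapping scraps suffice for assembly. Neither measurement requires the original molecule to be whole.

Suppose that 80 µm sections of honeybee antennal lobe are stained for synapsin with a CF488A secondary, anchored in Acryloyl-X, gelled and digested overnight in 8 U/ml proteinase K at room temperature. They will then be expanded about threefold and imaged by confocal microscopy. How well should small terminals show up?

Here too, a harsh treatment precedes a readout that needs only fragments, and such readouts often have more to work with than expected. Proteinase K corresponds to the collagenase or the long storage, and gel-bound protein pieces to the surviving domains or RNA. As planned, the terminals may be dim, since processing removes fluorescence and swelling dilutes the rest 27-fold. Calling that loss irreversible would sacrifice usable detail.

These remnants need fresh label, and restaining digested bee sections can brighten them substantially, probably through surviving epitopes or retained primary fragments. Wash out the protease with PBS. Repeat anti-synapsin at 1:50, wash, and repeat the secondary at 1:250, each for two days at 4 °C. Then wash and expand.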